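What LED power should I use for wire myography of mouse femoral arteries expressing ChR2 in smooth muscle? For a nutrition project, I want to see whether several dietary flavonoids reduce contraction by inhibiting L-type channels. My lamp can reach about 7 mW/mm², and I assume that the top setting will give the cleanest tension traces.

The top setting could hide the effect you want. In mouse aorta, light that strong produces almost maximal contraction despite L-type block. Aortic assays work at 0.05 mW/mm², below a ceiling near 0.1, but those values come from one ChR2(H134R) line, so find the femoral limit yourself.

Use 1 µM nifedipine, after confirming that it nearly abolishes KCl contraction. Expose paired treated and untreated rings to 470 nm light for seven minutes per level, from roughly 0.02 to 7 mW/mm² at the artery, taking small steps below 0.2. Compute block as 1 − (treated plateau tension/untreated plateau tension). Your limit is the brightest level retaining essentially full block, for which 95% is a reasonable first cutoff. Go beyond 0.1 only with evidence of steady intracellular pH too, since such exposures alkalinize isolated aortic cells.

Check the flavonoids for blue-light stability, and record calcium currents before attributing relaxation to L-type channels. Run the project within your measured limit, with a nifedipine control, and accept the smaller traces.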